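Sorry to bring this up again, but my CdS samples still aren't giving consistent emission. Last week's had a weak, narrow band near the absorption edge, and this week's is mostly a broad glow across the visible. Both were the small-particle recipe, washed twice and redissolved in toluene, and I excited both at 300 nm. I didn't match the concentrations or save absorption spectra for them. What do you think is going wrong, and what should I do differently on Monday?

My best bet is a difference in surface passivation from washing, though these two spectra can't establish that the batches really differ. Broad visible emission is normal for small CdS and comes from surface traps, which multiply as washing removes cadmium carboxylate.

Last week's narrow band also needs checking. With 300 nm excitation, toluene has a Raman peak near 330 nm, which can pass for edge emission in a dilute sample. Concentration matters the other way too, since a strong solution reabsorbs its own edge emission. The remaining possibility is that the particles differ in size.

On Monday, start with absorption spectra of both samples, if you still have them. A shifted peak or red tail points to synthesis, growth or aging. Dilute both to an absorbance just below 0.1 at 300 nm, then record emission alongside a toluene blank, using quartz cells and identical slits. Repeat at 310 nm excitation: Raman will move to about 342 nm, while real emission should stay put. Ignore any spike at twice the excitation wavelength.

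If absorption matches but emission still differs, test a fresh batch after zero, one and two washes. If the glow takes over with washing, stop at one wash or add back a little cadmium oleate. Then keep antisolvent volume and time before measurement fixed.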